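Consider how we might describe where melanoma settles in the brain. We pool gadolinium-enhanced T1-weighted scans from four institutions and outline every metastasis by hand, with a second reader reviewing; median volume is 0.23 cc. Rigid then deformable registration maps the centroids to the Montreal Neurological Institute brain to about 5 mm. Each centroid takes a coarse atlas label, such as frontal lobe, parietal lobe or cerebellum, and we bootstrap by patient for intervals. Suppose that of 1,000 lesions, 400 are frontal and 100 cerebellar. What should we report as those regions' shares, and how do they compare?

Because we reduce each lesion to its centroid, it receives exactly one label, and that label changes only if registration carries the point across a regional boundary. A median lesion is roughly 8 mm across, so our 5 mm uncertainty would matter for small nuclei or for the junction of grey and white matter. Here, however, we are assigning points to regions many centimetres wide. Much of the frontal lobe's surface faces the skull or the opposite frontal lobe, where a small displacement brings no change of lobe, and the cerebellum is a distinct compartment beneath the tentorium.

We may mislabel some lesions near the central sulcus or the tentorium, but these errors run in both directions and partly cancel. They might shift a share by roughly a percentage point or two. To erase the gap, we would need a net transfer equivalent to 150 lesions from the frontal lobe to the cerebellum, regions that do not even touch.

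We therefore report that 40% of metastases are frontal and 10% are cerebellar, each with its patient-level bootstrap interval. If lesions were independent, the 95% intervals would be roughly 37–43% and 8–12%, and we expect ours to be somewhat wider because lesions cluster within patients. The frontal lobe holds four times as many metastases as the cerebellum, a difference of 30 percentage points in share of the total.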